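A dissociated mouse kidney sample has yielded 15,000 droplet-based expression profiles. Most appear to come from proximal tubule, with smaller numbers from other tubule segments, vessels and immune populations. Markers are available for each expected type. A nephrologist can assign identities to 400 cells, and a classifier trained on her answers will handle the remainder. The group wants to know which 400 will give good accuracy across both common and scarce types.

Each profile records transcripts captured in one droplet. Abundant types supply many near duplicates, related types overlap, and droplets holding two cells produce mixtures. A classifier can therefore hesitate over either an informative cell or an artifact.

Its hesitation is measured by entropy, H = −Σ p log₂ p, summed over predicted types. Certainty gives zero, and an even split between two types gives one bit, whatever caused the split. Entropy alone thus cannot distinguish doublets, so remove them separately beforehand.

Now consider where labels land. Random sampling covers the population and puts a quarter of them in the most uncertain quartile. A narrow band at the 75th percentile sacrifices that coverage and never reaches the extreme tail. This is a plausible, untested explanation for why that apparent compromise tends to underperform random sampling on cleaned data.

Hence, label about 20 marker-selected cells spanning the types, fit a random forest on about 20 principal components, and repeatedly label the ten highest-entropy cells and refit, stopping at 400. Discard any remaining artifacts individually.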